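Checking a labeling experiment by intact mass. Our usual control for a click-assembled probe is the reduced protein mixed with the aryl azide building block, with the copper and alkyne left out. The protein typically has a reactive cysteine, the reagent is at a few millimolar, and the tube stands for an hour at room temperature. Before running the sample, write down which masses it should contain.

1. List the parent mass, but do not assume it dominates. A reactive thiol can attack the azide under these conditions without any click partners.
2. Add a peak at parent + average azide mass − 28.01 Da, because nitrogen leaves as a sulfenamide forms.
3. Add parent − 32.06 Da for sulfur loss, and deconvolute low enough to see it. It may be fragmented adduct.
4. Run vehicle-only and thiol-blocked samples, which should lack both products. Evidence is limited to one unusually reactive cysteine and one azide, so measure the amounts yourself.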